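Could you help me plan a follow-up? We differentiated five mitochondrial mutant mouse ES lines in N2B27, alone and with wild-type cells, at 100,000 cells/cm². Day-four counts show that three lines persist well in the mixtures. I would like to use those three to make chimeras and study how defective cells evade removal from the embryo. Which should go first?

Retest all five near 20,000 total cells/cm² before committing animals, because crowding can make losers look resistant. Their removal needs extracellular L-proline to repress a protective stress response, and dense cultures probably use it up.

Include density-matched monocultures and renew medium containing about 0.2 mM proline daily. On days three and four, score elimination as 1 − (mutant fold expansion mixed / mutant fold expansion alone). Labs disagree about the density effect, so check 10,000 and 40,000 cells/cm² too. Advance only lines that persist under conditions where a known loser is removed.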